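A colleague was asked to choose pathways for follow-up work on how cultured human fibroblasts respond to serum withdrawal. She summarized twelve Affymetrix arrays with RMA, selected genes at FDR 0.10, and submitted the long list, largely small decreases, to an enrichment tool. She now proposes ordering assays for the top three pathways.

The order should wait until the underlying list is checked. Intensity-dependent distortion can survive RMA, notably when decreases outnumber increases. Since genes in a pathway often have similar abundance, one distorted intensity band can masquerade as enrichment.

She should first draw an MA plot, showing the difference in group log2 means versus their average, with pathway members highlighted. If the whole cloud bends and carries them along, she should correct it:

1. Exclude controls and count the remaining rows, N.
2. In each of four passes, rank surviving rows afresh within arrays and delete the (N − 5000)/4 with the largest across-array rank variance.
3. For every original noncontrol row, take the mean of its middle six values as r.
4. Using only the final 5,000 rows, fit each array's x − r against (x + r)/2 with a span-0.25 lowess.
5. Subtract that array's interpolated curve from all its rows.

Once the cloud is level and replicate variance has dropped, she can repeat testing and enrichment. Pathways that persist deserve the assays. Those that disappear are doubtful rather than disproved.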